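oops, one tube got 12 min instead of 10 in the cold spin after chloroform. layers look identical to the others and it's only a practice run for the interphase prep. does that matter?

No, it doesn't matter. That spin only separates the phases, and 10 to 15 minutes in the cold is a normal range. Once the layers have formed, another two minutes won't harm the RNA or the complexes at the interphase, so treat that tube like the others, as you could in a real experiment too.

The more useful thing to practise is removing the layers consistently. Draw off the aqueous phase slowly, then reach past the interphase with a fine gel-loading tip to remove the organic phase, leaving a little liquid behind rather than losing any interphase. If you disturb the layers, just spin again.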